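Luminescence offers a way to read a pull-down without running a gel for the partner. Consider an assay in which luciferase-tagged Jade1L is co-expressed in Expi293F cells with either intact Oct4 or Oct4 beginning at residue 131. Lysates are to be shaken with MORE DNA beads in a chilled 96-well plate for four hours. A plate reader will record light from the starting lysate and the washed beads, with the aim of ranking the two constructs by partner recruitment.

Supplement every lysate, controls included, with 20 µg/mL MG-132 and the usual protease inhibitor cocktail before dispensing the beads, and match the dilution and binding buffers. The shortened Oct4 appears to be degraded during bead incubation in this lysate, and MG-132 appears to protect it. With chilling and cocktail alone, a dim well could reflect lost bait, which the starting luminescence would never reveal. Divide bead light by input light, subtract the same ratio from Jade1L-only wells, and rank the constructs below saturation, using wells with similar Oct4 recovery by blot.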